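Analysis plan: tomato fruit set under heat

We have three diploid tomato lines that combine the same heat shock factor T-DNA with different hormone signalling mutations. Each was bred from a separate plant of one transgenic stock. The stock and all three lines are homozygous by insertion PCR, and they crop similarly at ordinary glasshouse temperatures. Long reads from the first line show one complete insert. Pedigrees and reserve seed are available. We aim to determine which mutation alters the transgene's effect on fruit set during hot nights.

We will establish the structure around the insert in every line before attributing differences to the hormone mutations. The stock could hold several versions that give identical PCR bands, and each founder could have passed on a different one. The existing sequence describes only the first line, and similar cropping in mild conditions does not exclude an effect under heat.

1. We will identify each founding plant and sample leaves from the generation entering the heat treatment.

2. We will obtain long reads for every line, including the transgene-only control, and build separate locus assemblies.

3. We will map reads to the reference and plot windowed depth over 500 kb on each side, divided by the genome-wide median. A duplication longer than the reads can leave the immediate flanks looking normal, but should raise this ratio from about 1 to 1.5 if heterozygous or 2 if homozygous. Split reads will define breakpoints and orientation.

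4. For any variant, we will screen individuals from each line and the stock by breakpoint PCR. Sampling n random plants detects a type at frequency p with probability 1 − (1 − p)^n. We will use 29, giving about a 95% chance of finding a type present in one plant in ten.

5. We will expose the parental stock to the same hot nights and score each plant. Distinct fruit-set classes would suggest hidden variation.

6. We will rebuild the key combination with an independent transgenic event. Changing only the hormone allele could preserve the same rearrangement and give misleading agreement.

We will accept an interaction if it holds across events, and will test whether fruit set cosegregates with any variant. Raised expression across neighbouring genes would support a dosage effect without identifying the responsible gene.

Evidence for such differences among relatives is narrow, so we assume no particular frequency in tomato. Any unexamined line will be reported as insertion-homozygous with undetermined flanks.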